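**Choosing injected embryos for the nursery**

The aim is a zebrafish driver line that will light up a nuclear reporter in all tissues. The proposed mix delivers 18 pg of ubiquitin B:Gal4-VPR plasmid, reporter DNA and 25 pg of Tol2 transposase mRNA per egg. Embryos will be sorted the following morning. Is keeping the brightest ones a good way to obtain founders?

**Background.** Next-morning fluorescence appears when the injected driver is translated and activates its reporter. It shows activity but does not establish that the embryo can live with the protein. With this promoter and transposase, Gal4-VPR kills essentially all embryos by day five at doses as low as 15 pg. Neither careful sorting nor additional clutches will make the 18 pg plan productive.

**Correction.** Substitute QF-VPR and a QUAS nuclear reporter. Early signal is comparable, most embryos survive, and founders can be recovered with persistence. Try 15 pg and your intended 18 pg, as very high doses bring some toxicity even with this driver. Retain the transposase, since a test without it misses the lethality. Use a frameshifted driver to gauge injection injury, and assess health and signal through day five.

**Follow-up.** Inspect nuclear brightness in every stable line, because some may be too dim. If so, consider an inducible QF-VPR driver first.

**Action.** Give the nursery space to QF-VPR larvae that are still healthy and fluorescent on day five.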